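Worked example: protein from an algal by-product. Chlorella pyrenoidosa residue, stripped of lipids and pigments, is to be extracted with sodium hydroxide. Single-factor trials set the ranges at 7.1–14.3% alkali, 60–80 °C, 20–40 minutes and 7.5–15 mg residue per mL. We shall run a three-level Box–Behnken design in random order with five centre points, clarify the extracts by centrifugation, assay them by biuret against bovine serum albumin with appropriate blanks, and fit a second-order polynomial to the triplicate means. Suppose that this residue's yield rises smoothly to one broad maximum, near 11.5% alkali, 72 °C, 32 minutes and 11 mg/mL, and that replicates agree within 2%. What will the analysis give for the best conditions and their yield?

Sodium hydroxide does more than dissolve protein. At roughly 1.8–3.6 M and 60–80 °C it cleaves some peptide bonds, deamidates side chains and damages residues such as cysteine, serine and threonine. Biuret colour, however, comes mainly from the backbone, and fragments of three or more residues still respond. Distorting the optimum would require extensive breakdown to dipeptides and free amino acids, which is unlikely within 20–40 minutes. The damage matters for nutritional quality, but much less for this measure of yield.

The alkali also carries over into the assay and extracts carbohydrate, which can brown or cause haze. Biuret reagent is already strongly alkaline, the pigments and lipids most likely to interfere have been removed, and centrifugation and appropriate blanks deal with most remaining background. An interference would have to vary across the design by well over the 2% scatter to move the optimum appreciably, and nothing here suggests that. A proportional difference between algal protein and albumin would rescale the yield without moving its peak.

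The remaining question is whether a quadratic can locate the maximum. The design centre is 10.7% alkali, 70 °C, 30 minutes and 11.25 mg/mL, so the supposed optimum lies at about +0.22, +0.20, +0.20 and −0.07 in coded units. A smooth, broad peak this near the centre is well suited to the 29-run design, although its breadth makes the coordinates less precise than the height.

The analysis should give an interior maximum close to 11.5% alkali, 72 °C, 32 minutes and 11 mg/mL, with negative quadratic terms. The predicted yield, in albumin equivalents, should lie slightly above the centre-point mean, and a confirmation run should match it within roughly a few percent. Its absolute value must come from the measurements, since the supposition specifies only where the peak lies.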